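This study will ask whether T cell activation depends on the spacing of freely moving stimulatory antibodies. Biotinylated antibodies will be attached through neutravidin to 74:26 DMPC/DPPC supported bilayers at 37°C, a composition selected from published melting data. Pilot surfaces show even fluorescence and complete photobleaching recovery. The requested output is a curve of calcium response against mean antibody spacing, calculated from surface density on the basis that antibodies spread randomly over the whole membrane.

Before calculating spacing, we will verify the coated membrane's phase. Near melting, neutravidin can apparently induce gel nanodomains that leave fluorescence uniform and recovery complete, yet could distort local spacing. We will acquire 3 µm atomic force images at 37°C before and an hour after coupling. We will also compare D = 0.224w²/t (bleach radius w, half-time t) with identically coated, fully fluid DMPC. Because gel identity is inferred, we will test whether warming reversibly removes any patches. New domains or reproducibly slower diffusion will prompt a switch to a DMPC-richer mixture, checked likewise.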